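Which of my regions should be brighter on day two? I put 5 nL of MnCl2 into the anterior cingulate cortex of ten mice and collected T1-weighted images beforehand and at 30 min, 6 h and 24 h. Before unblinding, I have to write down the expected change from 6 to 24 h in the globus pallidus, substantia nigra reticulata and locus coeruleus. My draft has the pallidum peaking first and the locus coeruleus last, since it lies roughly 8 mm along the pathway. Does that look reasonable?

I would reverse it. Expect the locus coeruleus to fall while the pallidum and nigra rise.

Divide path length by transport speed. At roughly 5 mm/h, a figure borrowed from optic nerve, 8 mm takes under two hours, so distance has stopped mattering much by 6 h. Your injection site will be nearly empty by 24 h, and the change between scans reflects supply minus clearance. Direct targets tend to fade with their source, even in the brainstem. The pallidum and nigra lie downstream of the heavily loaded striatum, which may keep feeding them.

To test this, align and intensity-normalize the images and draw bilateral regions about 0.3 mm wide. From mean intensity S, calculate percent enhancement as 100 × (S(t)/S(30 min) − 1). Compare 6 with 24 h in a mixed model with mouse as a random effect.

The evidence for these directions is thin, so confirm that your source faded, and inspect the fourth ventricle for spillover near the locus coeruleus. Two delayed scans cannot locate the peak or count synapses.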